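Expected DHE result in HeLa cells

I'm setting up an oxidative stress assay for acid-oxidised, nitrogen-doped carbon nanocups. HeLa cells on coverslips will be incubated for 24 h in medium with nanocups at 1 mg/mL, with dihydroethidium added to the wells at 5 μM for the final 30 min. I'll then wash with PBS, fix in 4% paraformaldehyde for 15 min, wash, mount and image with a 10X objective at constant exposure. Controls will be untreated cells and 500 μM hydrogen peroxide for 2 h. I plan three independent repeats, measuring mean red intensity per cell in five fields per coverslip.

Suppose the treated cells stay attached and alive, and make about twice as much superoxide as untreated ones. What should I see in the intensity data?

Your camera reports oxidised DHE products, mostly bound to nucleic acids. For that to track superoxide, equal amounts of probe must reach the cells and the light must get in and out equally well.

Probe delivery is the biggest problem. You are adding about 1.6 µg/mL of an aromatic dye to 1,000 µg/mL of graphitic carbon, a roughly 600-fold excess by mass. Such surfaces can typically adsorb a few percent of their weight in dye, far more than you supply. Serum proteins will compete, but losing just half the free probe would cancel your doubling, and greater loss is plausible.

Carbon stuck to or inside cells will also survive washing, absorb light and quench adsorbed dye. At this dose, cells will probably be visibly dark. The nanocups might oxidise some DHE directly, but product held on carbon should fluoresce poorly. Your peroxide control contains no carbon, so it can work perfectly while all this happens.

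I would expect treated cells to look no brighter than untreated ones, and probably dimmer, despite making twice the superoxide. Cells with no extra superoxide could look much the same, so this would be an uninterpretable negative.

Incubate DHE in medium with and without nanocups, spin, and measure the probe remaining. Then use lower doses, wash before loading DHE, and compare a superoxide generator such as menadione with and without nanocups. If suppression persists, measure extracted 2-hydroxyethidium by HPLC with a recovery check.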